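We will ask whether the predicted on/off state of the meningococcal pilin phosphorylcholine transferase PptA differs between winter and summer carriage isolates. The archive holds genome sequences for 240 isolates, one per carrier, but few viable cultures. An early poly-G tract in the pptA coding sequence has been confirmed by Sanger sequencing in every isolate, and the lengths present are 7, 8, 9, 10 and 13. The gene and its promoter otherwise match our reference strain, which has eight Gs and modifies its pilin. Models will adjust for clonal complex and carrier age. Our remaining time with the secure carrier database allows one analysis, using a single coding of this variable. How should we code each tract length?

The reference gives us our anchor, because it has eight Gs and modifies its pilin. Since the tract lies within the coding sequence, the reading frame is preserved only when its length differs from eight by a multiple of three. Five, eleven or fourteen would therefore keep the frame.

Now take the lengths you actually have. Seven removes one base, nine adds one, ten adds two and thirteen adds five. Each shifts the frame, and because the tract is early, each should lose most of the enzyme. Nine can look attractive because it divides by three, but the difference from the working allele is what counts. The straightforward coding is eight on and everything else off.

If that coding turned out to misdescribe the bacteria, the likeliest explanation would be slippage in the long tract. RNA polymerase can slip on a repeated base and occasionally restore the frame, and a thirteen-G population may also contain switched cells. However, a little leakage would not make that allele equivalent to an intact gene. Nothing supplied suggests substantial rescue, and your variable is the predicted state of the sequenced isolate. Recoding or dropping thirteen would spend your only analysis on speculation.

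The other worries are weaker. Sanger confirmation makes miscounted repeats unlikely, and the otherwise matching gene and promoter argue against a compensating mutation or a different start site. Switching during culture could blur the relationship with the throat population, but no alternative coding would recover that information. The shortage of viable cultures does not prevent a sequence-based prediction.

Code eight as on, with a value of one, and code seven, nine, ten and thirteen as off, with a value of zero. Run the planned adjusted model on all 240 isolates, and describe the outcome as predicted PptA state rather than measured pilin modification. I am very sure of the frame assignments and fairly sure they reflect enzyme activity.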